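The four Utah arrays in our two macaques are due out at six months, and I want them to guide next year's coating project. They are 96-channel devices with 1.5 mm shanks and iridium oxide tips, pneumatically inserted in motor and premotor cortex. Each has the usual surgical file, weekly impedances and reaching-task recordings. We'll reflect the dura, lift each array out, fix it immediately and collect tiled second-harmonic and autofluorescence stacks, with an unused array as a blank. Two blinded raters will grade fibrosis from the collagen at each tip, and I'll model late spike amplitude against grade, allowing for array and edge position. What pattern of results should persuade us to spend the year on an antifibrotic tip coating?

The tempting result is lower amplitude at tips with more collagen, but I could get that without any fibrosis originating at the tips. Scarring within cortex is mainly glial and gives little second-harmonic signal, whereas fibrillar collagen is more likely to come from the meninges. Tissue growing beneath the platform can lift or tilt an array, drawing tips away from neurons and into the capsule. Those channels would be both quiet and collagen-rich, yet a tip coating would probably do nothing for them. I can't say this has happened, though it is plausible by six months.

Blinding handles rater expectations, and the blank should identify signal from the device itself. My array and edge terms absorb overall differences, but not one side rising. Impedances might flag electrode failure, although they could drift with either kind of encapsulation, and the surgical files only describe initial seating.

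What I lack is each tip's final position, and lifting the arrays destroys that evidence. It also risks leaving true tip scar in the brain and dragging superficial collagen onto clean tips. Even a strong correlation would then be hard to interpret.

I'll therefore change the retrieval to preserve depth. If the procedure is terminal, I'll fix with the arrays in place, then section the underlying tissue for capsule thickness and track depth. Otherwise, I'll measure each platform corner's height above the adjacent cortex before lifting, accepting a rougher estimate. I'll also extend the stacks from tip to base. Would those measurements distinguish scar from normal tissue picked up on the way out? Pia contains fibrillar collagen too, and a piece pulled off during lifting could cover well-seated tips without any connection to the platform. I need something that identifies the tissue itself. Design alone can't predict what comes away, but it has been found experimentally that pia can cover many tips and keep a recognisable vessel pattern. Evidence on how often is thin.

For any lifted array, I'll trace vessels in the stacks and overlay them, mirrored, on the pre-insertion photograph if the surgical file has one. Matching paths would indicate original pia, and large late spikes there would suggest it moved at removal. That tissue stays out of the fibrosis grades, and tissue I can't identify remains unresolved. The coating gets the year only if collagen attributable to new growth around tips at recording depth tracks amplitude loss in both monkeys. Raised platforms would point instead to meningeal encapsulation.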